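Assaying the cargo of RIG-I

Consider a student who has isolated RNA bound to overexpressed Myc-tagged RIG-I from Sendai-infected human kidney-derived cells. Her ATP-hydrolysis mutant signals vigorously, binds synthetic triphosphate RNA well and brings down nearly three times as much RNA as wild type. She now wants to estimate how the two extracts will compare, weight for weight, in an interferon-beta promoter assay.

The customary estimate divides activity by the increase in yield, wrongly assuming that viral ligands are still captured. A mutant that cannot let go apparently carries plentiful host RNA instead. She should expect almost no stimulation, far below one-third of wild type, although no exact ratio is established.

She should subtract control-pulldown background, read relative activity per nanogram from a wild-type dilution curve, and multiply by relative RNA yield per protein. A product well below one indicates lost ligand, and undetectable activity gives only an upper bound. Measuring viral RNA in lysates and pulldowns tests the explanation.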